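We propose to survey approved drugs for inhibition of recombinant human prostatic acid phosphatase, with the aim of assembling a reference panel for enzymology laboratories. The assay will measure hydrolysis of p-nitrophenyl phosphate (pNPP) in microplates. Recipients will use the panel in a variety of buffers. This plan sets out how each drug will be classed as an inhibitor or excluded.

Exclusion will require a negative result at pH 5.6 and at pH 8. The precedent comes from a different enzyme, bacterial Hel, which cyclic AMP activates in the acidic assay and inhibits in the alkaline one. We do not assume that the human enzyme shares this behaviour, but an acid-only survey would leave it unseen.

We will first establish that drug-free rates clearly exceed enzyme-free blanks in acetate at pH 5.6 and Tris at pH 8. Should the latter stay inactive despite longer incubation or more enzyme, classification will rest on the acidic assay.

Drugs will be tested at 100 µM with 1 mM pNPP. We will quench 60 µL aliquots at set times in 100 µL of 3 M NaOH and record absorbance at 405 nm. For each buffer we will calculate:

Remaining activity = (drug slope − blank slope) / (control slope − blank slope).

Differences will be attributed to the assay condition as a whole, since buffer and pH change together. Every drug reproducibly below 1 in either condition will enter the panel, with instructions to confirm it at the recipient's pH and in their buffer.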